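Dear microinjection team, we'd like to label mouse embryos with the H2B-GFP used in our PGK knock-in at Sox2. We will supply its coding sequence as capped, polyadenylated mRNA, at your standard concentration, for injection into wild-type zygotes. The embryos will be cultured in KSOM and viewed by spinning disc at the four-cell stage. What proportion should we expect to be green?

The mention of Sox2 made us pause, because you want an early signal from a reporter associated with a late gene. An integrated cassette can keep to its host's transcriptional timing, possibly under the influence of neighbouring DNA. Thus PGK reporters emerge at about eight cells in Pou5f1, but only at the blastocyst stage in Sox2, and your knock-in would be expected to look dark at four cells.

That dependence requires a reporter transcribed from a place in the genome. Yours will arrive as finished mRNA, with no promoter or host locus, and can be translated straight away.

Expect green nuclei in nearly all successfully injected embryos that develop. We'll follow our normal injection procedure, and you can keep the four-cell imaging session as planned.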